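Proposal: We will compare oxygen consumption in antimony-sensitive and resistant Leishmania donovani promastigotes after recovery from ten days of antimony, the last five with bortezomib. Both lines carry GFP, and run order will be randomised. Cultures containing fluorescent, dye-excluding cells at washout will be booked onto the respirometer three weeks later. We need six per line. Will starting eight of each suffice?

Review: Instrument drift would be most readers' concern, but randomisation keeps it from systematically favouring either line.

My concern is that bookings rest on evidence of presence, although the measurement requires performance. A marker can survive the failure of everything after it, and so exaggerates success. Gene editors meet this when an independently driven reporter marks many cells in which the repaired gene produces almost no protein. Your fluorescence is that reporter and division the missing product, so you risk empty slots and too few replicates.

After this treatment, sensitive cultures can look viable yet mostly never meet the deadline, while poorly staining resistant cultures recover. Why is unknown. Pilot each line on this exact schedule, with antimony-only controls, and calculate numbers binomially from the fraction that regrows. Until then, use rough probabilities of 0.25 for sensitive cultures and 0.9 for resistant ones. Eight resistant cultures should suffice, but start 40 sensitive ones for 95% confidence of six. Starting 24 would succeed little more than half the time.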